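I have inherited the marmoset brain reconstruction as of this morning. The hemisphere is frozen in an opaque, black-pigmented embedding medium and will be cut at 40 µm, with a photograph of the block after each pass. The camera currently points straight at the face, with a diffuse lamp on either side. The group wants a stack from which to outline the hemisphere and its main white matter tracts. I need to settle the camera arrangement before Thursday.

Each photograph collects light from the cut face, plus whatever returns through the embedding material. Translucent paraffin lets buried tissue appear. With wax, I would therefore use a polarizer at Brewster's angle, then shift the lamp a few degrees, since exact alignment gives mostly knife marks and little anatomy.

My medium is opaque, though, so deeper tissue cannot show through it. An oblique view would add foreshortening for no clear benefit. I will keep the face-on camera and diffuse lamps, fix the exposure, photograph a scale and start cutting.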